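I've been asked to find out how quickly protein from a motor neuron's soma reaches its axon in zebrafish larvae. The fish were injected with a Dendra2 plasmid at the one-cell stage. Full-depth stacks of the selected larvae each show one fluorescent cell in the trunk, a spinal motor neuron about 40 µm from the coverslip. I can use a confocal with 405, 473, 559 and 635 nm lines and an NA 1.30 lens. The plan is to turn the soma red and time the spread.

My first question is what else the converting beam could mark. Light at 405 nm switches Dendra2 all along its cone, so in a densely labeled cord it reddens neurons over and under the target. That is when I would want primed conversion, using simultaneous weak blue and strong red light to restrict the depth of conversion.

Here, the stacks show only one expressing cell in the trunk. The surrounding neurons are tightly packed, but they have no Dendra2 to convert. Standard 405 nm illumination will do the job, and converting the soma's full thickness gives me more signal.

1. I'll anesthetize a larva and mount it on its side near the coverslip, locating the neuron with as little blue light as possible.
2. I'll collect green and red starting stacks, exciting with 473 and 559 nm, to establish the background along the axon.
3. I'll place a small region inside the soma, away from the point where the axon leaves, and focus on its center.
4. I'll apply short scans of low-power 405 nm light until the soma is clearly red. I'll work out that dose on a spare fish first, keeping the exposure brief so that time zero is well defined.
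5. I'll take a stack immediately to record where the red protein starts and confirm that the axon segments I intend to measure are still at baseline.
6. I'll image repeatedly at fixed settings, frequently at first and then less often over the next few hours.
7. I'll subtract background and plot red intensity against time at set distances along the axon, using the same arrival criterion for every fish.

I'll also image an unconverted larva on the same schedule to see whether imaging alone produces red signal. Any neuron that swells or develops a beaded axon will be excluded.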